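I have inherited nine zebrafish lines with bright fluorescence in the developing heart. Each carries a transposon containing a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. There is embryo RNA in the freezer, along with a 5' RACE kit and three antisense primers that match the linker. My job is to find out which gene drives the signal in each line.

All three primers sit upstream of the IRES, in sequence that a glowing fish need not keep in its message. If host exons splice to a cryptic acceptor just before GFP, the linker and IRES leave with the intron. I would get nothing, or amplify a minor isoform that appears to confirm the map.

Only the GFP coding sequence is guaranteed to be there, so I will order new antisense primers. Counting from its start codon, I want one near base 250 for reverse transcription, 150 for outer PCR and 75 for inner PCR, avoiding stretches shared with other fluorescent markers.

I will sequence even the small bands, since skipping shortens the product. Reading upstream from GFP, I will mark where the cassette match ends and map only what lies beyond. That junction should follow a cassette AG and meet a host splice donor. Flanking genomic PCR should then place the insertion downstream, correctly oriented.

Evidence for such skipping is thin and comes from another species, so this design is a precaution. Comparing junctions across my lines will show what this cassette does.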